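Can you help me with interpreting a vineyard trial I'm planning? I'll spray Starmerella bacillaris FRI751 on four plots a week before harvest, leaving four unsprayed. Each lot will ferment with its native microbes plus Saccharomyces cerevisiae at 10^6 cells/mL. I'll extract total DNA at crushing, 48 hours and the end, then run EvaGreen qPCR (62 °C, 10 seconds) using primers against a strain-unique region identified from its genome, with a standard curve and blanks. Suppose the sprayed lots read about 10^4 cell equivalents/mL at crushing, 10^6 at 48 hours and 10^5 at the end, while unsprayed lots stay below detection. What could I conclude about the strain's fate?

I'll first check whether the rise is feasible. Going from 10⁴ to 10⁶ takes about 6.6 doublings, or one every seven hours. Saccharomyces needs about the same number to reach 10⁸ and could use up most of the oxygen and nitrogen in roughly a day or two. Even a 30-hour window requires only a doubling every four to five hours, which is plausible for this yeast in must. Residual spray DNA cannot multiply, and poorer DNA recovery at crushing would have to be about a hundredfold to explain the increase.

Could my primers be counting something else? A region unique among sequenced genomes might occur in wild Starmerella, and EvaGreen reports any double-stranded product. But the unsprayed lots contain comparable native microbes and the same Saccharomyces, and they stay negative throughout. If detection starts at roughly 10² to 10³ cells/mL, that background is at most 0.1% of the peak and 1% of the final reading. A cross-reacting population confined to all four sprayed plots is very unlikely.

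Then I consider what the last number means. DNA can outlast cells by days to weeks, which is comparable to the length of the fermentation. If just a tenth of the peak DNA remained, it would supply the entire final signal. That limits any claim about survival at the end, but it doesn't undermine the earlier growth. Settling could also lower the reading, so I would sample mixed lots consistently.

I would conclude that FRI751 carried over from the sprayed grapes into the must, multiplied roughly a hundredfold early on, and then declined about tenfold in DNA signal, with no detectable establishment in unsprayed lots. It probably remained a minority, around 1% of the yeast at 48 hours. I would report the endpoint as 10⁵ cell equivalents/mL, and plate on lysine agar with PCR confirmation only if I also wanted to claim that it finished alive.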